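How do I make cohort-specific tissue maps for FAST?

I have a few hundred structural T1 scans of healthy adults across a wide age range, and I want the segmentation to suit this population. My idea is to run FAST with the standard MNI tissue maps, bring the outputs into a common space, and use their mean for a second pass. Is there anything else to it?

Change the first pass so that it uses no priors at all. MNI priors can tilt every segmentation the same way, apparently toward excess white matter, even when they only initialize FAST. A mean reduces random errors but keeps shared ones, so your second pass would inherit some of the tilt.

Sort the scans into five-year age bands, or decades if numbers are low. Segment each bias-corrected, extracted brain in native space without priors. For each band, match gray matter intensities, align rigidly to MNI and average, then repeat nonlinear registration and averaging until the template settles. Carry the partial volume maps through the final transforms and average them by tissue.

Now rerun FAST with each person's age-matched maps (`-A`), the transform to their scan (`-a`) and `-P`, which keeps the priors in the final classification.

Expect an improvement over prior-free output in gray matter, though perhaps none in white. Direct evidence is thin in older adults, so check overlap and signed volume differences against manual labels on held-out scans.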